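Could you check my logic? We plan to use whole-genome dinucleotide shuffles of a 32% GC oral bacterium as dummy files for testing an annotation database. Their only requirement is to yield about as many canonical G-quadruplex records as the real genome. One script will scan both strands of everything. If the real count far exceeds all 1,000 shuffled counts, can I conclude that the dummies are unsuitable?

Inconsistent motif definitions would be the usual concern, but your single script excludes them.

You are comparing a structured original with homogenized copies, and structure alone can raise a count. Low-GC genomes often have kilobase-long G-rich patches that breed chance motifs. Global shuffles lose them, so a claim of enrichment beyond composition needs a null built in 1-kb windows.

Patches may well cause your gap, but they mislead only someone interpreting why it exists. You are asking whether the files supply enough records, and a shortfall is real whatever its origin. Run the comparison as planned, and if it comes out that way, reject the dummies.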